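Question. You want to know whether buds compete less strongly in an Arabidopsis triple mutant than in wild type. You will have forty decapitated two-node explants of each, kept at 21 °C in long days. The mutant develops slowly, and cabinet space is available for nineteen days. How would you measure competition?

Model answer. Decapitation starts a long process that each group may run on its own schedule. Differences that open midway can close again, leaving no trace in a final reading. Two feeds for insect larvae, for example, can self-heat to very different temperatures yet match at harvest.

Here the gap between buds can close, because in some genotypes the dominant branch stops and its suppressed partner catches up. The relative growth index (longer length over combined length) then sinks towards 0.5, understating competition.

A low index indicates weak competition only when growth was simultaneous. I would measure both buds daily and score explants with a bud exceeding about 2.5 mm/day. After plotting top against bottom length, I would compare how often each genotype follows the diagonal (simultaneous growth), follows an axis (dominance), or turns sharply from an axis (catch-up).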